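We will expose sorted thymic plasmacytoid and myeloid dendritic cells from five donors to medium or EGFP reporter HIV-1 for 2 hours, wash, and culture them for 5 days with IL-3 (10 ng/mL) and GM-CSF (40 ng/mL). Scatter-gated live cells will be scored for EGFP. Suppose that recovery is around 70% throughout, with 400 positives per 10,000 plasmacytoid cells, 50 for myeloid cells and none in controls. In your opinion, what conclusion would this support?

We have 4% positive plasmacytoid cells against 0.5% myeloid cells, an eightfold difference. Let's ask what else differs between the things we are comparing.

First, the medium controls never see the inoculum, so they can't reveal fluorescence picked up from it, and the two subsets might take up material differently. But passively acquired EGFP should be faint and largely degraded after washing and five days of culture, whereas an expressed reporter accumulates. Myeloid cells are also generally the better scavengers and more autofluorescent, which would tend to favour the wrong subset. With clean controls for both, background is an unlikely explanation.

Second, losses might not cancel. Both subsets receive the same cytokines, with IL-3 supporting plasmacytoid cells and GM-CSF supporting myeloid cells, and both give about 70% recovery. Could infected myeloid cells nevertheless vanish selectively? To erase the gap, we would need to lose about seven of every eight of them while sparing infected plasmacytoid cells. That is only a few percent of the culture, so total recovery can't exclude it, but it is a strong asymmetry for which we have no evidence.

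Third, a scatter gate doesn't establish identity, so stray thymocytes could contribute positives. They would have to make up about 3.5% of the recovered plasmacytoid sample even if every one were infected, and much more at realistic infection rates. That is unlikely after a good sort, particularly with cytokines that do little to sustain thymocytes.

We can reasonably conclude that both thymic subsets support HIV-1 infection as far as reporter expression, with plasmacytoid cells about eight times more often positive at day five. They are the more permissive subset for this virus under these culture conditions. The result doesn't identify which step of infection differs or demonstrate release of infectious progeny, and it applies to cytokine-cultured cells rather than directly to the intact thymus.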